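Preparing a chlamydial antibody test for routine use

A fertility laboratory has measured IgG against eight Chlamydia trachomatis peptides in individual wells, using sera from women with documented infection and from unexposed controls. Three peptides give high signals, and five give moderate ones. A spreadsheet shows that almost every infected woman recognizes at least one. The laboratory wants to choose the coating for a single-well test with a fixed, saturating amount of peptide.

Taking the spreadsheet's coverage as the new test's sensitivity would probably overstate it. Combined peptides ordinarily yield less signal than a serum's best one, however plentiful the antigen. The suspected cause is that antibodies attach by only one arm. Moderate peptides suffer most, while strong ones usually remain detectable.

Divide the coating equally among the three strong peptides, and establish this mixture's cutoff from the controls. Since findings for small mixtures are inconsistent across laboratories, compare it with individual wells using identical sera. Enlarge it only when sensitivity improves at unchanged specificity.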